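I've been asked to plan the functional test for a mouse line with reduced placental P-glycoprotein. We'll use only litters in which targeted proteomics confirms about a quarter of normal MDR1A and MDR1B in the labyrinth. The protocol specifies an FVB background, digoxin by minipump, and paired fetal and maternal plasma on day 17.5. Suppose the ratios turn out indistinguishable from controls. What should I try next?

The obvious suspect would be a failed knockdown, but the proteomics requirement excludes that.

I'm less sure of the assumption that everything reaching the far side has had to face the transporter. When two routes run in parallel and only one is defended, the open one can dominate the measurement. Weakening the defence then hardly shows.

Here the defended route crosses the apical membrane of the fetal-side syncytial layer. The open one is probably the connexin26 junctions joining that layer to the maternal-side one. Their pores are about 1.4 nm wide, and digoxin, at 1.3 nm and slow to cross lipid, could fit. That explanation is inferred, but its weak placental response holds regardless, however well it performs in brain. If activity follows protein, I'd expect a rise of under 30%. I could easily miss that and start hunting for a compensating transporter that doesn't exist.

So my next move is a bulky, lipophilic substrate. Paclitaxel is 1.6 nm across, and with a full-knockout effect near 7.5-fold, a quarter of normal activity predicts 7.5/[1 + 0.25 × 6.5], or almost threefold. I'll start at 3 µg/h subcutaneously for 48 hours and confirm a plateau. Control fetuses will have only 1–3% of the maternal concentration, so the assay should quantify 0.2 ng/mL. I'll also reserve plasma from both genotypes for equilibrium dialysis, and multiply each total ratio by the fetal-to-maternal ratio of unbound fractions.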